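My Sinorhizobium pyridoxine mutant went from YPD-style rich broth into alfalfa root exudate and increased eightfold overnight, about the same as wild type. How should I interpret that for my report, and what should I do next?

The likeliest explanation is that the mutant grew on vitamin B6 carried over from the rich broth. Eightfold is only three doublings, which residual medium and the cells' own stores could plausibly support, since the cofactor is reused. Wild type may have stopped at the same level because exudate is low in carbon, hiding any difference. The exudate could also supply B6, or the mutant could be leaky, but this experiment cannot separate those possibilities.

For the report, you could write: "The mutant and wild type both increased about eightfold overnight after transfer from rich medium to root exudate. Because vitamin carryover was not excluded, this does not establish whether the exudate meets the mutant's B6 requirement."

Next, deplete the cells' stores, which washing alone won't remove. Use a dilution series to find a pyridoxine level that limits the mutant's yield but keeps it viable. Grow both strains in defined medium at that level, wash them twice, and incubate without B6 until the mutant levels off. Include biotin and the usual trace elements throughout so that nothing else is limiting. Inoculate at an OD600 of about 0.001 to 0.005 into exudate and minimal medium, each with and without about 1 µg/ml pyridoxine. Add the same carbon and nitrogen sources to all of them, such as 0.2% sucrose and 10 mM ammonium chloride, to allow enough growth for a difference to show. Follow three independent cultures at 28 to 30 °C for two to three days, then dilute 1:100 into the same media and follow them again.

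The mutant in minimal medium without B6 is your key control. If it fails there but keeps growing through transfers in exudate, the exudate supplies usable B6 or a precursor. If it stalls in both and pyridoxine rescues it, your first result was probably carryover. If pyridoxine doesn't rescue it, check viability for starvation damage and try a higher dose. If it keeps growing without B6, restreak it and confirm the genotype, since leakiness, suppression or contamination is then likely.

If you only have time for one test, do the serial transfer in exudate with and without pyridoxine, using colony counts. Filter-sterilise the exudate and keep it dark, because B6 is light sensitive.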